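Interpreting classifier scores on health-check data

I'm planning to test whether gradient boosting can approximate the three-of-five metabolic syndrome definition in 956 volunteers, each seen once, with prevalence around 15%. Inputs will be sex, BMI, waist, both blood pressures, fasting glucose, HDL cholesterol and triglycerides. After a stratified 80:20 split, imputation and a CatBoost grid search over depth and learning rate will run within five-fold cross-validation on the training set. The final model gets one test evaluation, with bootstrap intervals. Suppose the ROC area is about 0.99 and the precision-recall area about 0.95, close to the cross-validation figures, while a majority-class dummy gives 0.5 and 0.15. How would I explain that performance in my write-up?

Explain it as the expected result of a model learning a rule from that rule's own ingredients. You could write: "CatBoost closely approximated the three-of-five definition in held-out participants (ROC area 0.99, precision-recall area 0.95). High performance was expected because the inputs included the measurements that define metabolic syndrome, and it reflects recovery of the definition at the same visit."

The label is obtained by applying thresholds to waist, blood pressure, fasting glucose, HDL and triglycerides, with sex-specific cut-offs for waist and HDL, and counting how many are met. Boosted trees split variables at thresholds and add up the results, which suits this structure very well. Having the defining measurements among the inputs would undermine a claim to predict future disease or discover risk factors, but your stated aim is to approximate the definition, so they are the right inputs.

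The scores give no reason to suspect overfitting. Imputation and tuning stayed within the training folds, each volunteer appears once, and the single test evaluation agrees with cross-validation. The dummy results are also as they should be, since an uninformative classifier has a ROC area of 0.5 and a precision-recall area equal to the prevalence.

The small shortfall from perfection is natural. With about 765 training participants, including roughly 115 cases, the model has to estimate each cut-off and will misrank a few people near the boundaries. Your test set holds about 191 people and 29 cases, so give those counts alongside the bootstrap intervals and the dummy baseline.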